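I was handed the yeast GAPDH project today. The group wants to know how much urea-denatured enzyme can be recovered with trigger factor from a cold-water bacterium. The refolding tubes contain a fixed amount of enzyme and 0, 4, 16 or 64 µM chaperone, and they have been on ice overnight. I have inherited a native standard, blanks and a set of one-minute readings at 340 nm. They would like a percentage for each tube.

One minute won't do. Bound subunits may be nearly folded yet slow to assemble while chaperone rebinds them, so early slopes would shortchange the richest tubes most. I can't assume this pair behaves that way, so I'll watch the 64 µM sample until its rate stops climbing, allowing an hour initially and plenty of substrate. Any lag could exceed ten minutes. Then I'll record everything well past it, fit each trace's steepest straight stretch, subtract the blank, and express that as a percentage of the native standard treated identically.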